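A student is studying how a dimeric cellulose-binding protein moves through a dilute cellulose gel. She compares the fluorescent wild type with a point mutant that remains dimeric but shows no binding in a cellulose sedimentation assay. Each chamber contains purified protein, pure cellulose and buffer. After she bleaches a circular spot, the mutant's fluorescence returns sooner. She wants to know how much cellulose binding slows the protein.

Start with one molecule that alternates between diffusing freely and sitting on immobile sites. Let K be the ratio of time spent on the intended ligand to time spent free, and let P be the same ratio for all other slow partners. The fraction of time spent free is 1/(1 + K + P). If exchange is fast compared with travel across the spot, then

D = Dfree/(1 + K + P).

In a cell, a substitution can reduce P as well as K, even when the complex assembles normally. Faster recovery is then ambiguous until partner binding has been checked. These chambers, however, hold only the protein, cellulose and buffer. There is no other partner to lose, so P is zero. Loss of cellulose binding has also been measured directly, and the protein's size is unchanged. The ordinary comparison is valid, with the mutant supplying Dfree.

1. Record the bleached spot, an unbleached reference region and the background, using the same settings for both proteins. Keep the protein concentration well below that needed to saturate the cellulose.
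2. For each frame, calculate (spot − background)/(reference − background), and divide by its prebleach mean.
3. Find t½, the time taken to rise halfway from the first postbleach value to the plateau.
4. For a uniform circular spot of radius w, calculate D ≈ 0.22w²/t½. Repeat in independently prepared gels.
5. Check the assumption of fast exchange by changing the spot size. Doubling the radius should roughly quadruple t½, and recovery should be nearly complete.
6. Rearrange the model to give K = Dmutant/Dwild-type − 1. The bound fraction of wild-type protein is K/(1 + K).

The gel obstructs both proteins equally, so that effect cancels in the ratio. She can report Dmutant/Dwild-type as the factor by which cellulose binding slows the protein.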